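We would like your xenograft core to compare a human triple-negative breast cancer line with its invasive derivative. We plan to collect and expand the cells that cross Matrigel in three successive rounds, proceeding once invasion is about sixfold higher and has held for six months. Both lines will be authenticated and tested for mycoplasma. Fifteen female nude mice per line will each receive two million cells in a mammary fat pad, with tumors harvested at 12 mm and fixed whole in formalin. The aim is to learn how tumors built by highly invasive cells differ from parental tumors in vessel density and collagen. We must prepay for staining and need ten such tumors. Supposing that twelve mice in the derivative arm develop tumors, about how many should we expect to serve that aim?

Counting all twelve assumes that the cells which build each tumor are as invasive as the population injected.

Authentication and mycoplasma testing dispose of a mistaken line or that infection as explanations for the phenotype. Six months of stability also rules out a passing response to Matrigel. However, it shows stability only in culture. Three rounds of enrichment do not yield a clone, and authentication cannot distinguish invasive from ordinary cells of the same line.

The question is whether a less invasive minority could take over in the mouse. A 12 mm sphere holds about 0.52 × 12³, or 900 cubic millimeters. Assuming 200,000 tumor cells per cubic millimeter gives 180 million cells, 90 times the inoculum, or six to seven doublings. If only 1% of injected cells survive, the expansion is 9,000-fold, or about thirteen doublings.

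An assumed 5% minority needs a 95/5 = 19-fold advantage, about four extra doublings, to make up half the tumor. That is demanding over six doublings but plausible over thirteen, particularly if those cells also engraft better. The outcome thus turns on unknown values, and the arithmetic cannot exclude takeover. Crossing Matrigel does not select for growth in a fat pad, and that environment could also reverse a nongenetic invasive state.

Loss of the phenotype is only a risk, but all the mice receive the same population, so it could affect most tumors together. Losing just three leaves 12 − 3 = 9, below the requirement. Fixing tumors whole would prevent a functional check, and vessel and collagen stains would not reveal the loss.

Twelve is therefore a ceiling, and the budget should allow for fewer than ten, possibly very few, demonstrably made of highly invasive cells. Confidence in any exact count is low. Keep a viable piece of each tumor before fixation and retest the recovered human cells for invasion against cells from parental tumors. Prepay for staining only once ten qualify, since the paraffin blocks will keep.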